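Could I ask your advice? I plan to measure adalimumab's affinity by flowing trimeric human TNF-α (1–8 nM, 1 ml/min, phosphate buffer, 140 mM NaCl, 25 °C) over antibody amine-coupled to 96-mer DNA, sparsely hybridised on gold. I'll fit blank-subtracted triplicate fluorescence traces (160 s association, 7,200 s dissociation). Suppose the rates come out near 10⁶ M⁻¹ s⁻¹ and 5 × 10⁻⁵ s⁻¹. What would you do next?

Those rates give a KD of about 50 pM and a complex half-life of nearly four hours, so I'd first ask whether the traces can support them. Association at 8 nM would reach about 70% of its plateau in 160 s, enough curvature for a global fit. Dissociation would remove about 30% of the signal in 7,200 s. Drift surviving blank subtraction would have to be roughly 15% or more of the binding signal to cause a twofold error, which is unlikely if your blanks are stable.

Tethering could make the antibody behave differently from one in solution. However, a 96-mer duplex is a spacer of roughly 30 nm, and your salt screens the DNA's charge within about a nanometre. Amine coupling may disable some binding sites, but that mainly reduces amplitude. A large affinity shift would require most of the responding antibodies to be altered yet still active, and I see no reason to expect that.

The other concern is that trimeric TNF could bridge neighbouring antibodies or rebind after release, making dissociation look too slow. That matters on crowded surfaces, but sparse hybridisation limits bridging, and fast flow over so few sites limits both rebinding and depletion.

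I would therefore accept the result. Next, I'd confirm that one global 1:1 fit describes all the concentrations without systematic residuals, then report a KD of about 50 pM with both rates, the buffer, temperature and assay orientation. State whether TNF concentrations refer to trimer or monomer, since that convention changes the on-rate and KD threefold. The value fits adalimumab's known tight binding, and you don't need to redesign the assay before using it.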